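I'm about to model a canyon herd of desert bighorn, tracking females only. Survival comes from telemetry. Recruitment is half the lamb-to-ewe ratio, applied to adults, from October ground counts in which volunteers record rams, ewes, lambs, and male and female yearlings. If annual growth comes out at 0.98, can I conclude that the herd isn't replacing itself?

That verdict would hang on a narrow margin, and on people distinguishing two similar classes from a distance. If bystanders are counted among parents, each real parent is credited with too few young.

Your volunteers probably enter some yearlings as ewes, in proportions that nobody knows and that differ between counts. Heavy misclassification can take roughly three percentage points off growth, so 0.98 could describe a stable herd. Even well-balanced male and female yearling columns prove little, because both sexes get mistaken.

Rerun the model before concluding anything. Define R as lambs divided by ewes and all yearlings together. Then generate female lambs as 0.5 × R × (A + 2Y), from the modelled adult females, A, and yearling females, Y, of the same October. Though yearlings have no lambs, apply R to Y twice, so that the young rams you divided by are also multiplied back in.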